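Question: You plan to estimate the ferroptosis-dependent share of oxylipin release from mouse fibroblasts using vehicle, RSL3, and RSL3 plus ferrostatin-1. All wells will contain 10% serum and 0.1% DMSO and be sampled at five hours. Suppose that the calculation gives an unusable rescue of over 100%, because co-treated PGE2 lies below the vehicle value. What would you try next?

Model answer: A solvent effect is the obvious worry, but DMSO is equal throughout. More important is that the calculation allows the inhibitor just one action, although a drug affecting two contributors reports their combined change. Ranolazine, for instance, blocks a current that prolongs the electrical impulse of mouse heart cells, yet lengthens that impulse, probably through other currents.

Here the additional action would exaggerate the expected effect. Ferrostatin-1 can suppress prostaglandin release in healthy fibroblasts, possibly by depriving synthesis of lipid peroxides. That could explain the overshoot, and would make even exactly 100% inconclusive.

I would repeat the experiment with an inhibitor-only group, the proper baseline for rescue. I would compare RSL3/vehicle with co-treatment/inhibitor alone, testing the interaction on log concentrations and reporting confidence intervals. A second ratio near one and clearly below the first shows blockade beyond basal suppression. I would also include cell-free medium and require induced values to exceed both it and vehicle, since an oxylipin can rise simply because dying cells cease consuming it.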